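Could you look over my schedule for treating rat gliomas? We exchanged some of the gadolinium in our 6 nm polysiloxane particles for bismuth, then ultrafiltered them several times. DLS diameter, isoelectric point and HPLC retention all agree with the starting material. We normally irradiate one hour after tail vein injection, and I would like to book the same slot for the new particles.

Hold the booking, because those matches do not establish equal clearance. Processing can remove the smallest particles, and DLS can miss a 1–2 nm shift that could sharply slow kidney filtration. Irradiating while particles still circulate risks amplifying the dose to healthy tissue.

Size both preparations side by side by Taylor dispersion analysis. Whatever that shows, measure their metals in blood, glioma and surrounding brain at 1, 4 and 24 hours and 7 days, using the treatment dose and at least three rats per point. Irradiate when blood and brain levels have fallen while tumor content remains high. Evidence for the size explanation is limited, so let your rats decide.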